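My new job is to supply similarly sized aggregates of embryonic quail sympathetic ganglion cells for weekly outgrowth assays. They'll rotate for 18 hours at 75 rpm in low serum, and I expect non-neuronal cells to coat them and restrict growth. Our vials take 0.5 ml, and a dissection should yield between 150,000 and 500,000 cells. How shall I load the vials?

The supply will vary, and I'd be trusting self-assembly to even it out. A coat might stop clusters getting bigger, but it can't help them reach full size. With abundant starting points and little fusion, free cells might run out early.

One vial per dissection would span 0.3 to 1.0 million cells/ml. Quail enteric aggregates become smaller and much more numerous beyond about 0.5 million, possibly for that reason. If sympathetic cells do likewise, my best dissections would give my smallest aggregates, distorting outgrowth comparisons between weeks.

I can't assume that restricted growth means constant size, so I'll count recovered cells and load 150,000 per vial, varying the number of vials. That gives 0.3 million cells/ml, within the enteric plateau of roughly 0.17 to 0.5 million. To learn whether that range transfers, I'll pilot 0.17, 0.3, 0.5 and 1.0 million, sizing at least 50 aggregates each.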